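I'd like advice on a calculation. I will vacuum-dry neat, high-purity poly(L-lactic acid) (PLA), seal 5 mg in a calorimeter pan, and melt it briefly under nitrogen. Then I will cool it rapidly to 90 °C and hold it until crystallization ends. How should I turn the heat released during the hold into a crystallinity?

Most people would worry about hydrolysis in the melt, but your drying deals with that.

The subtler matter is that you will infer a structure from a rule of thumb. Such rules mislead when the sample differs from the material behind them in something that governs the outcome. Adding polyethylene glycol to PLA does this: α crystals then grow below 100 °C, and treating them as α′ raises the calculated crystallinity by roughly 30%.

That failure needs a changed material, however, and yours is neat PLA, the very polymer that the rule describes. At 90 °C it forms α′.

So integrate the exotherm over the hold, and divide the heat per gram by Δhα′ = 20.9 + 0.74T − 0.0011T², with T in °C. At your temperature, that is about 79 J/g. Report the resulting fraction together with the calibration you used.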